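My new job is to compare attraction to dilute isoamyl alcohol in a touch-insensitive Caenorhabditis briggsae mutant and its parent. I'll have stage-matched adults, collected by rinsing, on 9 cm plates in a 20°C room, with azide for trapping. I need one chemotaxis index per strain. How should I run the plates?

Developmental differences are the obvious concern, but stage matching covers those. What bothers me is timing an unfamiliar mutant by a normal animal's habits. A response that begins late looks small. Cells given illudin S can seem to copy DNA almost normally when tested straight away, probably because the drug needs time to become damaging.

Could my mutant begin late? Washed C. elegans mec-4 worms, also touch-insensitive, clump for about 15 minutes. If mine do, they'll meet a stale gradient and I may report a false smelling defect. Counting later or dropping worms at the origin wouldn't repair that.

In this species it's only a suspicion, so I'll first watch both strains after rinsing. If either clumps, both get the slower strain's dispersal time on bare plates before I add odorant and solvent. Azide follows five minutes later. I'll score everything at two and a half hours, using only worms paralyzed at the two spots. Solvent-only plates should come out near zero.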